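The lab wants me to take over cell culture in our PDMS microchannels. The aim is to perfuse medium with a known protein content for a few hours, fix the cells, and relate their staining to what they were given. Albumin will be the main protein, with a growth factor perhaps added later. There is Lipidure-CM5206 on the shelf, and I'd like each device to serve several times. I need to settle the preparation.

The solvent is my biggest decision. I'd naturally reach for ethanol, but there is at least one way of coating from it that leaves PDMS adsorbing albumin like an untreated channel. I could be losing protein while believing the walls were blocked. The same polymer laid down from ethanol/chloroform leaves less albumin behind.

First I'll mix one volume of absolute ethanol with nine of chloroform, in the fume hood because of the toxicity. I need 0.5 wt% polymer, so that is 50 mg in 9.95 g of the mixture.

Next I'll fill a spare device, empty it after a brief contact, and look for distorted channels or separating layers, since chloroform makes PDMS swell. Once I have a timing it tolerates, I'll coat the rest. If they are fresh from plasma oxidation, I'll also confirm blocking against an untreated channel, using 0.23 mg/mL FITC-BSA in medium for 3 h, a water rinse and matched imaging.

Then they must dry completely. I'll begin with a night of venting followed by vacuum, though that schedule hasn't been validated. The dry devices can go in the autoclave for 20 min at 120 °C before seeding.

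After fixing with methanol or paraformaldehyde, I'll wash with ethanol and heat-sterilise. Albumin binding stays low for several rounds of this. Leftover fixative is another question, so I'll compare cell health in reused and new devices.

I can count on the benefit for albumin at 0.23 mg/mL over a few hours. A growth factor thousands of times more dilute may or may not be protected, so I'll measure how much reaches the outlet before quoting its dose. Surfaces lacking polymer get no help: a collagen-coated glass floor still takes up Wnt3a.

I'll book the hood and prepare the first batch from ethanol/chloroform.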